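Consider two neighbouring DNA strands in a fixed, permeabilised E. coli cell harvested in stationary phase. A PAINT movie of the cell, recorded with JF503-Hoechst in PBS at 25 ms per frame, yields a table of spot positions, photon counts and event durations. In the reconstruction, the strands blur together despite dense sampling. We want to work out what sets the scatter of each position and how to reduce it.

Each position is estimated from N photons, so its uncertainty follows σ ∝ 1/√N, and σ₂/σ₁ = √(N₁/N₂). Extra frames leave σ unchanged. N equals detected emission rate multiplied by emitting time within the frame. Binding limits that time, but buffer affects the rate, making PBS a costly default.

Therefore, use fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusted last to pH 8.0. Despite the thiol, events last about as long, while effective signal roughly doubles, giving σ₂ ≈ 0.7σ₁. Verify both on the same cells before merging localisations.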